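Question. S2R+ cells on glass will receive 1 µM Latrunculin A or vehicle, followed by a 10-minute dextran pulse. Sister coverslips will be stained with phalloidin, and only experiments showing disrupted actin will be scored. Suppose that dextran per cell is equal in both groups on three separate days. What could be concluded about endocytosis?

Model answer. An inactive drug is the obvious worry, but the phalloidin requirement excludes it.

The weakness is that a stored quantity stands in for a flow. Stores grow through slow removal as well as fast supply. Thus the histone H3.3, usually a sign of rapid replacement, peaks at certain fly chromatin boundaries where replacement is slow, possibly because it lingers there.

Here the store is intracellular dextran, and retention by treated cells would make impaired endocytosis look normal. Only unchanged net accumulation can be concluded.

S2R+ cells release roughly 40% of internalized dextran within five minutes. Latrunculin A inhibits that release, concealing an entry defect of more than half. Before interpreting the null, repeat with a one-minute pulse at 1–2 mg/mL. Measure efflux too, by loading untreated cells for two hours and following their loss of signal in dextran-free drug or vehicle.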